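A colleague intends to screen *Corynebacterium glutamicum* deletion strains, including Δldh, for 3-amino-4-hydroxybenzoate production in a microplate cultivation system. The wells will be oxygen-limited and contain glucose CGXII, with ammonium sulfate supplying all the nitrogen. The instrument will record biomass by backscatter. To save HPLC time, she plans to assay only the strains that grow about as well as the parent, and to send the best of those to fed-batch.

**Review.** The growth filter could remove her best producer. In oxygen-limited CGXII without urea, Δldh grows poorly but outproduces its parent, and urea improves its growth. That is known for one strain in jar fermentors, so she should check it in her plates. Run mutants and parent with and without urea, in replicate at equal fill and shaking, and assay titre regardless of growth. If urea helps growth without costing titre, include it for all finalists. Keep slow growers with good titres, and choose on fed-batch titre and yield in one shared medium.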